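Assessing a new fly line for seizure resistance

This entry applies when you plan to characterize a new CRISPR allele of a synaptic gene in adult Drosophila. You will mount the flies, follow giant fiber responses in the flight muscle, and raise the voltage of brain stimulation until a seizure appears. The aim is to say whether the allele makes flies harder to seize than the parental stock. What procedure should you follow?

1. Randomly split fresh flies of the new line between two ladders. This matters most, because one ladder can give a misleading appearance of resistance. Pan-neuronal AP-2µ knockdown flies mostly fail to seize when started at 5 V, but mostly seize when started at 20 V, with the same 30 V ceiling. The schedule is the likely, but not established, reason.

2. Split the matched control in the same way, and run all groups in the same sessions. The gap is large in some genotypes and negligible in others, so neither stock can stand in for the other.

3. Give one group 5, 10, 15, 20, 25 and 30 V and the other 20, 25 and 30 V. Allow five minutes between trains and monitor at 10 V every 2 s. Keep these settings constant, since the outcome may not carry over to other rests or monitoring arrangements.

4. Calculate the fraction of each group that seizes by 30 V. If thresholds are fixed, a genotype's two fractions should agree within sampling error.

5. Record first-seizure voltage as a separate result, for low-start responders only. A fly that seizes on an opening 20 V train might have responded to less, and a non-responder supplies no voltage.

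6. If the high start gives more seizures and you need the reason, add flies that wait 15 minutes with monitoring on before beginning at 20 V. The low start adds weak trains, time and monitoring together, and this group omits only the trains. Ready seizures implicate the weak trains. Few seizures mean that time mounted or monitoring is enough for suppression.

7. Word the conclusion to fit both ladders. Call the allele resistant if it seizes less than its control on both. If it seizes more with the high start than with the low, report schedule dependence and assign no high thresholds to its low-start non-responders.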